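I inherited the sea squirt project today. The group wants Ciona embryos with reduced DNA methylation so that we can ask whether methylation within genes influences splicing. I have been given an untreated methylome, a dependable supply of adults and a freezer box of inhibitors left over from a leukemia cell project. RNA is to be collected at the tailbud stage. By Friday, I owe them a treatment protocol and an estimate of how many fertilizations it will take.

How sick an embryo looks and how much methylation it has lost are separate quantities. Cytidine analogs can cause severe defects with little loss, and their behavior changes between species, so I cannot rely on the leukemia doses.

I'll propose a pilot, then. Alongside the freezer compounds, I need zebularine at 10, 25, 50 and 100 µM, the non-nucleoside GSK-3484862 near 5 µM, and solvent matches. I don't know that either works here.

For three independent crosses at minimum, I'll log division, gastrulation, survival and tail formation, tallying delayed embryos apart from disorganized ones. Shallow enzymatic methyl sequencing with conversion controls will give me methylated over total CpG calls.

My choice will be the lowest dose that demethylates repeatably and spares gastrulation and patterning. I shouldn't hold out for half when a few percent may be all I get.

Friday's estimate must stay provisional. For 80% power I need about 8(s/d)² + 2 crosses, using the mean (d) and standard deviation (s) of my paired losses.

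I'll reconfirm global loss in the final samples and want genetic corroboration for any splicing claim.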